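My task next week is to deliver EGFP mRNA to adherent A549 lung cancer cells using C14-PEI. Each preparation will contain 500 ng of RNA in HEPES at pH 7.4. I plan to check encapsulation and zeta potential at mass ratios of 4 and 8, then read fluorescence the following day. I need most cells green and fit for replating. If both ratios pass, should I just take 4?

No, because passing won't separate them. Ratio 4 captures nearly all the RNA and sits near +40 mV, but it makes micron-sized aggregates and kills more cells. It is also much brighter, which I could easily mistake for success. The aggregation probably explains both effects.

So I'll weigh the options by size and survival. For ratio 8, I need 8 × 500 ng, or 4 µg of polymer. I'll combine that with the mRNA in 100 µL of 10 mM HEPES, pH 7.4, and leave it for an hour at room temperature. That yields particles of about 300 nm and viability over 80%. I'll confirm diameter after mixing and in medium, and run viability beside medium-only, untreated and polymer-only wells.

I should expect to give up roughly eightfold or more in brightness. Nearly all cells still express, though, and that is what I need. Keeping ratio 4 and mixing at pH 5.4 would fix size and survival too, but with even weaker fluorescence. Polymer supply doesn't force that on me, so I'm going with 8.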